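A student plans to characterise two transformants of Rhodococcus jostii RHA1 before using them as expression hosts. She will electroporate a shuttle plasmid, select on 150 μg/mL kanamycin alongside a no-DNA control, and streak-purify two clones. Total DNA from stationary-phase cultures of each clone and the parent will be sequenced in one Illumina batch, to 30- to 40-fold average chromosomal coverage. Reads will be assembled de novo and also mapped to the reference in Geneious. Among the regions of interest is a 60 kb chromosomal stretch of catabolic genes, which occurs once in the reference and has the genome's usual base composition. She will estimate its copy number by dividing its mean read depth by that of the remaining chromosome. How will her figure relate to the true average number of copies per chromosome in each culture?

Read depth measures copy number only if the region is sampled as readily as the rest of the chromosome. The main causes of over-representation are unusual base composition, reads mapping from repeats, and extra DNA near the origin in replicating cells. Here the stretch has ordinary composition, is unique, and comes from stationary-phase cultures. Local fluctuations largely average out across 60 kb, which collects roughly 14,000 reads of 150 bases, so residual bias is far too small to mimic a duplication.

Her ratio should closely match the true average, to within roughly 10%: about 1 for a single copy and 2 for a duplication throughout the culture, with the parent providing a same-batch baseline.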